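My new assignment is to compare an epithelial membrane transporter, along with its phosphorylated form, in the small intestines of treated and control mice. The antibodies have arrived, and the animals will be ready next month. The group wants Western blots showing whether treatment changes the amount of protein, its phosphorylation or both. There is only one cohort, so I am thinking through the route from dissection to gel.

The choice that matters most is how I get the epithelium off the gut wall. Scraping tempts me because the sample reaches the freezer quickly. However, it probably mixes ruptured cells with digestive proteases, and a fragile transporter such as LAT4 can end up unusable. I will clean the tissue first and detach whole villi, even though that takes longer.

Everything stays at 0–4°C. My PBS must lack calcium and magnesium, and protease and phosphatase inhibitors belong in the collection, EDTA and lysis solutions.

To clean the gut, I slit it open and lightly clear the mucus with a coverslip angled at 45°, sparing the lining. Pieces of 1–2 cm go into 20 mL PBS, followed by three 20 mL washes with 10 seconds of vigorous shaking apiece.

To free the villi, I give the pieces 30 minutes of slow rotation in 2 mM EDTA in PBS, then pour that away. Five gentle inversions in 20 mL PBS give one fraction, and 15 forceful inversions in fresh PBS give another. I inspect both and adjust the shaking if villi are scarce. They get five minutes at 1,500 rpm (roughly 400 × g), resuspension in PBS, and three minutes at 1,000 rpm, after which I discard the suspended debris.

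Now I can lyse them, using two five-second sonications in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5. After 15 minutes at 2,000 × g, the supernatant gets an hour at roughly 100,000 × g. I snap-freeze that pellet in 30 µL of the same buffer and keep it at −80°C.

Each lane takes 15 µg, held in reducing Laemmli buffer for 20 minutes at room temperature. My readout is (phosphoprotein/actin)/(total transporter/actin).

The benefit has not been quantified, and sturdier proteins may tolerate scraping. A pilot blot will tell me whether my target stays full length or breaks into fragments.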